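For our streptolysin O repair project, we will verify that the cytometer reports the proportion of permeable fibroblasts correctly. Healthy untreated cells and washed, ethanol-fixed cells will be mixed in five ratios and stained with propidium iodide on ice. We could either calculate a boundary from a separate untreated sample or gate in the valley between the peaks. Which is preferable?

Reviewer's comment: A brightness cutoff makes me ask whether any true positives fall short of it. Prion blots have such a weakness, since requiring a size shift after digestion can miss contamination dried on steel. In repair assays, partly resealed cells can stay below the valley and pass as recovered. Findings vary between labs, so check the dim peak against no-toxin cells when you reach those experiments.

That error, however, needs partly permeable cells, and nothing in these mixtures is resealing. The healthy cells exclude dye, while the fixed cells are fully and permanently open. Use the valley gate, hold it constant across all five mixtures, and plot measured against expected percentages.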